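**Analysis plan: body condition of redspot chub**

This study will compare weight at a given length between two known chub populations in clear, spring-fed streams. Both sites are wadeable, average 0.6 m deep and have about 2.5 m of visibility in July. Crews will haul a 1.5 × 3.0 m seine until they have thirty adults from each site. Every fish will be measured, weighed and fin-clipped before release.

A hasty distribution map drawn from small-seine catches would show occupied sites as empty. In mostly clear, spring-influenced streams, snorkeling typically detects open-water minnows two to three times as often, making it the first choice for presence surveys when visibility exceeds 1 m.

This study makes no claim about absence. Both populations are already known, and every measurement requires a fish in hand. An underwater observer cannot supply a weight or a fin clip, and an empty haul here only means that the crew hauls again.

Collection will therefore use the same net and handling routine at both sites, within the same week. Crews will record length and blotted wet weight, and preserve each clip under the fish's identification number.

We will regress log weight on log length and site, first checking that the length ranges overlap and the slopes are similar. We will report the site difference at a common length with its confidence interval. Empty hauls will not enter this analysis. Seining will proceed as planned, with no snorkel survey.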